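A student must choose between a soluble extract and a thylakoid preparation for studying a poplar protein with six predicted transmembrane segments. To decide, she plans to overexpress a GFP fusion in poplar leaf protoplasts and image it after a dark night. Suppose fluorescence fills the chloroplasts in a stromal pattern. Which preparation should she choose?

Most people would try the soluble extract first.

1. Why is that premature? In Arabidopsis protoplasts, the overexpressed thylakoid protein SCY1-GFP stays stromal in darkness. Her poplar fusion might too.

2. What should she run? She should split one transfection between darkness and 12 hours of light during the donors' day, at one temperature, with stromal and envelope controls.

3. What decides it? If light brings the fusion, but not the stromal control, onto chlorophyll, she should choose thylakoids. If both wells look stromal, she should immunoblot for cleaved GFP and fractionate before choosing.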